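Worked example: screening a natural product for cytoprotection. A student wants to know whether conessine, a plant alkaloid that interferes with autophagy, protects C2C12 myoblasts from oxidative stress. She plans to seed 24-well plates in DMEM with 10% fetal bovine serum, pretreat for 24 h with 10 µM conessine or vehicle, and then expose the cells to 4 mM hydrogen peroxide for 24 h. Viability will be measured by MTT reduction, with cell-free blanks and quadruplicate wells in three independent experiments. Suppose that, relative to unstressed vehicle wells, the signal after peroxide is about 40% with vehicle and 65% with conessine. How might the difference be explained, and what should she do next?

Your final absorbance depends on how many cells meet the peroxide, how many remain attached, and how much formazan each makes, so let's follow those in order.

During pretreatment, conessine could change cell number. Toxicity or slowed growth would lower the signal and make you underestimate protection. To explain 65% against 40%, it would have to give roughly 1.6 times as many cells, or somewhat fewer if denser cultures clear peroxide better. That is a large boost for myoblasts already growing quickly in 10% serum, and an unlikely effect of an autophagy inhibitor.

Next, the peroxide could be consumed before reaching the cells. Serum and any pyruvate in the DMEM will remove some, but equally in both arms. Conessine is outnumbered 400 to one, so direct scavenging cannot account for the difference.

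Dead cells then leave with the medium, and the survivors reduce MTT to formazan, which you dissolve and read. Conessine is a lipophilic base that can disturb the acidic vesicles involved in handling this dye, so it could alter signal per cell in a way that cell-free blanks would miss. Again, it would need an increase of about 60%. A smaller bias is more plausible, especially if you keep the incubation short and dissolve all the crystals.

The likeliest explanation is therefore that conessine really does leave more viable cells after peroxide, with a rise of 25 percentage points in the MTT signal. Next, include conessine without peroxide, normalize each stressed group to its own unstressed control, and confirm survival by live and dead cell counts that include floating cells, across a short dose range. Reduced autophagy-associated death is a reasonable hypothesis, but MTT cannot establish it. Measure LC3-II and p62 with and without bafilomycin, and test whether ATG5 or ATG7 knockdown mimics the protection and leaves conessine with little further effect.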